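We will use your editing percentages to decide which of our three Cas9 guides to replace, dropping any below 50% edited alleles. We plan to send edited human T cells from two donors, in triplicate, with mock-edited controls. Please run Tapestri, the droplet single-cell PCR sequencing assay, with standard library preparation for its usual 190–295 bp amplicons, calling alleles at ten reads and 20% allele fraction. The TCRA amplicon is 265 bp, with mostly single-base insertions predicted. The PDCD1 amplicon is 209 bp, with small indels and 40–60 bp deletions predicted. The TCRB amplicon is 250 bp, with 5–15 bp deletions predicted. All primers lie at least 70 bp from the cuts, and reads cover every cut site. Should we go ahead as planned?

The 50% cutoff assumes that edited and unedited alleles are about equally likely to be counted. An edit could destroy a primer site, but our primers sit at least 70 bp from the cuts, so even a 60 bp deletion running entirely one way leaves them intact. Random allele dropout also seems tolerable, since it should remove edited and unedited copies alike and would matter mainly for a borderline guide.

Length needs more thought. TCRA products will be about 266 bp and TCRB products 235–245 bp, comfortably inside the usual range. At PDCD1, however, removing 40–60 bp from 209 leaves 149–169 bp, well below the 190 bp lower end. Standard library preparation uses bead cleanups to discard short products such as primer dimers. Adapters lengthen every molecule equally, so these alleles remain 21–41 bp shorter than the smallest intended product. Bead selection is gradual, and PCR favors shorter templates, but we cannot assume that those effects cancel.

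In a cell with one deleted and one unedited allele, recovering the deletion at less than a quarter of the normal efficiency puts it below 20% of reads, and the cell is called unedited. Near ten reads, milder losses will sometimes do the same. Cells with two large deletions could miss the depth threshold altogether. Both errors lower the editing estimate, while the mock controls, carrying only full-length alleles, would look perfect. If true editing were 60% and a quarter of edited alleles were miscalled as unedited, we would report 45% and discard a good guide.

Can we simply design the problem away? Extending PDCD1 to about 270 bp would keep every predicted product above 200 bp, which should help if size selection is responsible. Yet we have not established that it is. Large deletions must also survive alignment and variant calling, so a low score from a new amplicon could still mean either a weak guide or missed alleles. To tell those apart, we need to know independently how common the long deletions are, and a little genomic DNA from the same cultures would let us estimate that by bulk sequencing.

We should proceed with TCRA and TCRB, but hold the PDCD1 decision until a lengthened amplicon has been validated. The new design must preserve primer clearance and read coverage of the cut, and its pilot should recover roughly the same share of 40–60 bp deletions as bulk reads do. We have good grounds to distrust the present design near a 50% cutoff, though only that pilot can show whether the replacement does better.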